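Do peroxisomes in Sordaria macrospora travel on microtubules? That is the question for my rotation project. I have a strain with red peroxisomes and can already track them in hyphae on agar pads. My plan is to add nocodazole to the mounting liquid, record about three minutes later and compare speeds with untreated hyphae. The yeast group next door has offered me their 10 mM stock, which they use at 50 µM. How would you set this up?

First find the dose that actually removes microtubules in three minutes, and be ready to reach hundreds of micromolar. In the related fungus Podospora anserina, bundles withstand 175 µM, and immediate clearance takes about 350 µM. At a yeast dose, leftover tracks could make your peroxisomes look microtubule-independent. The evidence is narrow and other labs' results are mixed, so Sordaria needs its own check.

1. Make a stock of 10 mg/mL (33 mM) in DMSO, warming gently if necessary. The DMSO percentage is 100 × final concentration ÷ stock concentration, in the same units, so your neighbors' stock would give 3.5% at 350 µM.

2. For 350 µM, use 10.5 µL of your stock per mL of final mounting medium. Match the roughly 1.1% DMSO in controls. Dilute at the last moment and inspect for crystals, because the drug is poorly soluble in water.

3. Mount a fluorescent tubulin strain in about 30, 45, 90, 175 and 350 µM, using the same hyphal type, pads and delay as in your experiment. Take the lowest dose that clears bundles in time. This step matters most, though the tag itself may shift sensitivity.

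4. Record tubulin and peroxisomes in the same cell if you can. Continued movement means little unless you can see that the tracks are gone.

5. Score the fraction moving and their speed over entire recordings, so that ordinary pauses are not counted as arrest. Note maximum length too if the organelles stretch.

6. If they stop, wash out the drug and look for recovery, since a high dose could be toxic. Also see whether untreated peroxisomes follow bundles, and test actin separately with latrunculin B, confirming filament loss.

If you later use longer incubations or growth assays, titrate again, as these may need far less drug.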